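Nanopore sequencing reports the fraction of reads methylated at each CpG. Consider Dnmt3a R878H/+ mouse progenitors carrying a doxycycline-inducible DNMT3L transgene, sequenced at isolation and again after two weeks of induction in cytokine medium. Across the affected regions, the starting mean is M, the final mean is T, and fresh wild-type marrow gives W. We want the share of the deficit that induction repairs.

Reporting (T − M)/(W − M) would exaggerate the transgene's role, because newly methylated reads have two sources. Residual DNMT3A, probably kept abundant by culture, fills a fraction f of the deficit regardless of induction, giving C = M + f(W − M). Induction fills a fraction r of the remainder, giving T = C + r(W − C). Rearranging yields r = (T − C)/(W − C), whereas the hasty ratio equals f + r(1 − f) and stays positive even when r is zero. Since f is poorly characterised, measure C in parallel doxycycline-treated mutant cultures lacking the transgene.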